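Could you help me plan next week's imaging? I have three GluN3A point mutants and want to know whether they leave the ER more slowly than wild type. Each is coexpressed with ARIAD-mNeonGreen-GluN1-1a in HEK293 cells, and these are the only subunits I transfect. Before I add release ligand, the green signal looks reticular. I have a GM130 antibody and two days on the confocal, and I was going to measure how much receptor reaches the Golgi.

Your Golgi measurement suits these receptors. It becomes misleading when cargo travels onward without building up there, as GluN1/GluN2A can in HEK293 cells, and that combination calls for surface staining at 60 minutes. You are expressing GluN1/GluN3A, which does collect in the GM130 compartment about half an hour after release, so go ahead.

1. Transfect wild type and all three mutants side by side, keeping DNA amounts and subunit ratios constant. Allow about 24 hours for expression.
2. For each construct, leave one coverslip untreated as time zero and give another 1 µM release ligand for 30 minutes.
3. Fix in 4% paraformaldehyde, permeabilize, and stain GM130 using a secondary antibody that is spectrally distinct from mNeonGreen.
4. Acquire every image with the same settings, avoiding saturation. Aim for 50 or more cells per condition, drawn from independent transfections.
5. Outline each cell and make its Golgi mask from the GM130 channel alone, so that receptor brightness cannot influence the boundary.
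6. Subtract background, then divide mean mNeonGreen intensity inside the mask by mean intensity in the rest of the cell.
7. Analyze the log ratios with construct and ligand as factors, accounting for transfection day. The interaction tells you whether a mutant's rise differs from the wild-type rise.

Look at the wild-type pair before spending both confocal days. The evidence for this timing is narrow, and labs do not all see the same behavior, so confirm that your own ratio climbs between 0 and 30 minutes. If it does not, check the ligand and sampling times first.

Once wild type shows that rise, a smaller increase in a mutant indicates reduced or delayed Golgi arrival, consistent with slower ER exit. You can report the enrichment ratio as your main result.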